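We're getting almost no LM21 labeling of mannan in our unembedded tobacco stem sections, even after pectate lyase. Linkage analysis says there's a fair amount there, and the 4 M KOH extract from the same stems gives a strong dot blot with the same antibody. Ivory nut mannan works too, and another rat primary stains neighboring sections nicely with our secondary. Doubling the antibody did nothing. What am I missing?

Your mannan is probably acetylated, which can block LM21 binding. The 4 M KOH strips acetyl esters during extraction, and ivory nut mannan is essentially unacetylated, so neither control shows that the antibody can recognize the native polymer.

I'd compare these on neighboring sections:

1. Deacetylate with 0.1 M KOH for an hour at room temperature, trying 1 M alongside. Wash to neutrality in PBS, block, and use your original LM21 dilution.
2. Give the same alkali treatments followed by pectate lyase, because pectin can still mask deacetylated mannan. Alkali also removes pectin methyl esters, which helps the lyase work.
3. Include lyase-only sections and alkali-treated sections without primary, all imaged at the same exposure, since alkali changes autofluorescence.

Recovery with alkali alone points to acetylation, while a need for both treatments suggests that pectin contributes. Confirm any new signal by showing that endo-mannanase, applied after the alkali, removes it. Look particularly at xylem and fiber walls, and handle the sections gently because alkali makes them fragile.

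If they stay blank, access within lignified walls is the next suspect. Try 4 M KOH for 10 to 15 minutes, and dot blot the neutralized treatment liquid to check that you aren't extracting the mannan. Failing that, blotting KOH extracts of dissected xylem, pith and outer tissues will give you a coarse localization.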